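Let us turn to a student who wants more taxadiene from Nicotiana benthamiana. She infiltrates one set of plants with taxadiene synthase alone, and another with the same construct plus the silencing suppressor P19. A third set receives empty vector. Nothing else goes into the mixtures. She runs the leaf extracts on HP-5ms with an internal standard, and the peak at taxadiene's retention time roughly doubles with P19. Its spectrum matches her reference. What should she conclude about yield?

What a terpene chemist notices here is that neither mixture contains HMG-CoA reductase. Why look for that? When you overexpress HMGR in this species, and particularly when you use truncated HMGR, the leaf accumulates a compound of its own that almost coelutes with taxadiene. It even gives m/z 272, 257, 122 and 107, so your apparent yield can climb while taxadiene stays where it was. You would uncover it by expressing the booster without the synthase and looking for its additional ions at 218, 203, 175 and 147.

Our student has added only P19, which helps the synthase transcript escape silencing. She has not introduced the enzyme that causes the trouble, and her spectrum is that of taxadiene. She therefore has no reason to develop a new separation.

She should integrate her usual ion, correct each area for the internal standard and the amount of tissue, and compare the groups across replicate plants. If the difference holds up against plant-to-plant variation, the straightforward reading is right, and P19 has roughly doubled her yield.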